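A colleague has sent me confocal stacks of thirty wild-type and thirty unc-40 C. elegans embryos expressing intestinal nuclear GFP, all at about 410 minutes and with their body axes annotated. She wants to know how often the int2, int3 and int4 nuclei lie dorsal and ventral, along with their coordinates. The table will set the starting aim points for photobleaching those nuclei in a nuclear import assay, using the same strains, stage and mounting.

The usual approach is to mark the nuclei and classify each pair by its orientation, and its flaw appears when that orientation is taken to show ring rotation. Cells can remain left and right while their nuclei lie dorsal and ventral. In unc-40 embryos, that can hide much of a severe defect. A rotation question would require membrane boundaries scored against the midlines, with cells followed over time for direction.

Here, though, the table tells her where to point a bleaching beam. The nuclei themselves are the targets, and nothing is being inferred about the cells around them. A dorsal nucleus needs the same aim whether or not its ring turned. Nuclear GFP measures exactly what she needs.

I will go ahead with the existing stacks. I will identify the three pairs, mark each nuclear centre, and record its coordinates relative to the annotated axes and its depth below the coverslip. Then I will report the fraction of dorsal/ventral pairs, the typical positions and their spread for each ring and genotype, under the heading "Nuclear positions".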